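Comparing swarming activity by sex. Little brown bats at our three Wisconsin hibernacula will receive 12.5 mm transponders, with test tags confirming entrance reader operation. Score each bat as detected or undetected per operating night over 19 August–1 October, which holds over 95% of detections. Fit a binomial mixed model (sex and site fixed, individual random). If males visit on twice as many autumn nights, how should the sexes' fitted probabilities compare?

The fixed window could matter if one sex swarmed largely outside it, but it holds over 95% of detections. With similar numbers of each sex tagged, and detections roughly tracking nights visited, even assigning every excluded detection to one sex would only move a true ratio of 2 to roughly 1.85 or 2.35. That can neither create nor erase a twofold difference, so the dates stand.

Males should have about twice the females' fitted nightly probability of detection, for example 0.10 against 0.05. Scoring each night once prevents repeated passes from inflating the count, and using operating nights keeps reader downtime from being scored as absence.

The sex coefficient is a log odds ratio, so it should be converted before comparison. Those example probabilities give an odds ratio of about 2.1, whereas 0.40 against 0.20 gives about 2.7. Report predicted probabilities averaged over individuals and sites, as this is the scale on which the male to female ratio should be close to two.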